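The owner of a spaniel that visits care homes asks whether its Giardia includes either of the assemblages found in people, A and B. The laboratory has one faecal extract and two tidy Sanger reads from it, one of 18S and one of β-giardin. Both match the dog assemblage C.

A trace reflects each template's starting amount multiplied by its amplification, so a poorly copied assemblage can vanish. Both assays used here often miss B. Hence C alone and C plus B can yield identical reads, and the spaniel's status is undetermined.

Separating those possibilities requires different primer preferences. Add glutamate dehydrogenase or assemblage-specific PCRs, checking them on known mixtures because evidence on coverage is sparse. Reliable A or B anywhere means "yes". Say "none detected" only once assays able to expose both in mixtures have worked. Failed amplification settles nothing.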